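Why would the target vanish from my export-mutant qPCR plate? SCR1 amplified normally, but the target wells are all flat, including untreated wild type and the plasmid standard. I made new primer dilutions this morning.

Suspect this morning's primer dilutions first. The plasmid failing points to the target reaction, while SCR1 clears your cDNA and any shared master mix.

- Most likely, one primer was omitted, added twice in place of its partner, or taken from the wrong tube. Remake both from stock.
- The dilution could be too weak. A 1:10 dilution of 100 µM stock gives 10 µM, used at 0.6 µl per 20 µl reaction.
- If the target had its own mix, it may have missed a component or been assigned the wrong dye channel.

Check the raw traces and run a plasmid well on a gel, since a correct band means detection failed. Otherwise, test today's dilutions against remade ones on plasmid before spending more cDNA. If both fail in fresh mix, reorder the primers.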